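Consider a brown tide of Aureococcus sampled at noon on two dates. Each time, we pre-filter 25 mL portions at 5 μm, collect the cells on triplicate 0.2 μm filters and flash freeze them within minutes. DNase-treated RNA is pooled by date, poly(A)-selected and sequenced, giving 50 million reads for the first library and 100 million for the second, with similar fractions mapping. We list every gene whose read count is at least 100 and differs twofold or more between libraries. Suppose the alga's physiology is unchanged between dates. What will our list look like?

With the alga's physiology unchanged, we might expect a nearly empty list, since each transcript should make up about the same share of both libraries. Requiring at least 100 reads also keeps out the noisiest genes.

We have no replicate libraries, so we might wonder whether chance differences could fill the list anyway. Counting noise at 100 reads is only roughly 10%, and pooling three filters smooths out some sampling and extraction variation, so these should seldom produce a twofold change by themselves. Sequencing depth is another matter. We are comparing raw counts, and the second library has twice as many mapped reads. An unchanged gene with 200 reads in the first will have about 400 in the second. The typical gene therefore sits right on our cutoff, and the slightest noise decides whether it lands at 1.9-fold or 2.1-fold.

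Our list will be long, holding roughly half of all the genes that pass the count filter, and virtually every entry will appear to have risen on the second date. That pattern reflects how deeply we sequenced. We should scale the counts to the reads mapped to Aureococcus in each library, or use median-ratio normalisation, before applying the twofold rule, and most of the list will then disappear. To test any remaining differences statistically, we would need separate libraries from replicate samples on each date.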